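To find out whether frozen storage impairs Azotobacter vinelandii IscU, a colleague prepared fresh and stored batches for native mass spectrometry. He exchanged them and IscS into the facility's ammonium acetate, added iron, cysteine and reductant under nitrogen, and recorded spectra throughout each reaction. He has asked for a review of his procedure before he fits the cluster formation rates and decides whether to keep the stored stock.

These runs should be repeated in a different buffer. Ammonium acetate inhibits IscS-driven assembly, and if sulfur supply limits both reactions, a damaged scaffold could keep pace with a good one. Expect desulfurase activity to fall to roughly a quarter, although the effect on assembly may differ. Neither tidy spectra nor bound pyridoxal phosphate proves that the enzyme is working. The mechanism is unsettled, and the size of the effect for this protein pair can be checked by adding an acetate cuvette to step 3.

1. Transfer the proteins into deoxygenated 200 mM ammonium formate, pH 8.0, with oxygen under 2 ppm. Deplete both batches equally of zinc, which prevents iron binding.
2. Mix 10 µM IscU with 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, adding 0.2 µM IscS last. Do not compensate for slowness with more enzyme, because +32 Da sulfur adducts accumulate. IscU above about 15 µM may clog the nebulizer, depending on the source.
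3. Measure the reaction optically first, because formate also slows it. Follow each batch anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length), and take the ratio of initial slopes to estimate inhibition. Check that the batches fall in the same order in both buffers.
4. Start a new formate reaction, infuse it at once, note the dead time and collect for 25–30 minutes. Plot cluster-bound signal over total IscU signal beside the optical curve.
5. Verify the [2Fe-2S] product by its gain of about 174–176 Da, with a further 2 Da using iron-57 or 4 Da using sulfur-34 cysteine. Sulfur adducts alone are insufficient, since they arise without iron.

The storage decision should rest on the relative rates in formate, which should not be presented as cellular rates.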